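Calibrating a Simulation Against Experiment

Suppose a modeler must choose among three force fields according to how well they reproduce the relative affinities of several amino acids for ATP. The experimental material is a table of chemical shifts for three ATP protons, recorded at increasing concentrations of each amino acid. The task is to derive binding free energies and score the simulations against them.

Such shifts arise because rapid exchange averages the free and bound environments. Each proton yields an apparent Kd, and these can differ enough to reorder the benchmark. Fit them individually first, since extremes often reflect slight or nearly linear movement. Then fit one shared Kd per amino acid, displaying the individual spread, unless large, saturating curves conflict and require separate values. Convert with ΔG° = RT ln(Kd/1 M). Score force fields only on orderings that withstand removing each proton, and seek independent measurements, because pooling is unvalidated for these systems.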